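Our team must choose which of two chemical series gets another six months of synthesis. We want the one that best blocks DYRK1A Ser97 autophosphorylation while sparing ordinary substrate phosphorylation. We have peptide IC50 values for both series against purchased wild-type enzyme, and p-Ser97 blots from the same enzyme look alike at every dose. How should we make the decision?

Hold the decision, because mature enzyme cannot report on a reaction that happened during its folding. Make the activation-loop phosphomimetic Y319E (or Y319D) in E. coli at about 6 °C and keep it cold through purification. This protein starts low in p-Ser97 and acquires it with ATP. Wild type fails whether stripped or cold-expressed, and acidic Tyr321 variants aggregate.

Titrate both series on the mutant, subtract the no-ATP signal and normalise to vehicle. Favour potent Ser97 inhibition with a high ratio of peptide IC50 to Ser97 IC50. Since the mutant is an imperfect model, confirm on wild type dosed before cell-free translation.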